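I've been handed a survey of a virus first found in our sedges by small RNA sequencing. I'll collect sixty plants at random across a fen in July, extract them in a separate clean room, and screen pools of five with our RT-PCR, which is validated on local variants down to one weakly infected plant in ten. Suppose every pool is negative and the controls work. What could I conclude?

Contamination is the usual worry, but the clean room guards against it, and it would hardly create negatives. What gives me pause is inferring absence from a silent pool. That fails when detection needs a second process which true positives may lack. Small RNA sequencing needs the host to dice viral RNA, and can miss even a mostly infected pool, so a strong library elsewhere proves nothing about sensitivity.

But sequencing only discovered this virus. My screen amplifies viral RNA directly, with no help from silencing, and five plants is within its validated range. I can score all sixty as negative without splitting the pools, and report a 95% upper bound on prevalence of about 3/60, or 5%.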